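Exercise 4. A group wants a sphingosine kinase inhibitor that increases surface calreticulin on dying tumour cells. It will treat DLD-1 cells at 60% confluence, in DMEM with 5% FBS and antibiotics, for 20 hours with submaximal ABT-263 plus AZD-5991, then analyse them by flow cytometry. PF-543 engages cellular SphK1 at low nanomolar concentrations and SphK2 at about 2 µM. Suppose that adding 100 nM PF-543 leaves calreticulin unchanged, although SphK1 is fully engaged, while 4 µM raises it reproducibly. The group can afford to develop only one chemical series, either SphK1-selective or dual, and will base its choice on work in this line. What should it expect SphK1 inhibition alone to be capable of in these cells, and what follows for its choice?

At 100 nM, PF-543 occupies SphK1 without changing calreticulin, while at 4 µM it also reaches SphK2 and calreticulin rises. The tempting reading is that both kinases must be inhibited, but that depends on what the low dose actually removed.

The antibody reports accessible calreticulin, including the large internal pool in any cell whose membrane has failed. Extra killing at 4 µM could therefore imitate surface exposure, although ordinary exclusion of permeable cells deals with that. Submaximal BH3 mimetics evidently leave room for an increase, and inadequate dosing is excluded by full engagement. Antibiotics and confluence are the same in both arms and offer no obvious explanation.

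Engagement, however, shows only that the enzyme has stopped making sphingosine-1-phosphate. The cells respond to the lipid whatever its source, and 5% FBS supplies it at concentrations plausibly sufficient to activate its receptors. SphK1 provides much of the exported pool, so serum could replace precisely what selective inhibition takes away. The negative result was obtained with that substitute present.

The response at 4 µM in the same serum does not dispose of this concern. Blocking both kinases could alter intracellular sphingolipids enough to override an external signal, and a micromolar dose could also have other targets. Serum lipid may decay over 20 hours, but it could still act while the cells commit to death. True compensation by SphK2 remains possible, yet these two doses cannot demonstrate it.

My expectation is that SphK1 inhibition alone can raise surface calreticulin in these cells when external sphingosine-1-phosphate is scarce, so the present result should not commit the group to a dual series. I would provisionally favour the selective series, releasing the money only after repeating both doses in charcoal-stripped serum, with and without the lipid added back, scoring membrane-intact cells. A response at 100 nM that disappears on add-back would confirm that choice, and a continued null would overturn it. I am confident that the current experiment is inconclusive, but only modestly confident of the forecast.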